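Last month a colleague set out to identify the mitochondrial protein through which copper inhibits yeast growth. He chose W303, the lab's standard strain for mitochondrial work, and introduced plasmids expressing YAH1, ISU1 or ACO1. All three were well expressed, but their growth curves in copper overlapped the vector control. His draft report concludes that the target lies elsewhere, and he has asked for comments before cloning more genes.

The conclusion is premature, chiefly because of the strain. W303 has functional Hap1, a regulator of respiratory genes, and can show no benefit from extra ferredoxin (Yah1) even though copper damages that protein. Spare capacity is a possible explanation.

He should repeat the work as follows.

1. Move to BY4741, whose Hap1 defect lets the protection show. This change matters most. Leave its antioxidant defenses alone, because losing methionine sulfoxide reductases removes the benefit and losing SOD2 makes extra ferredoxin harmful.
2. Express each gene from pCM190 without doxycycline, in yeast nitrogen base with 2% glucose and the required supplements. Respiratory medium could change which target limits growth.
3. Titrate copper nitrate on the vector control, starting around 0.6–1.1 mM, until growth is clearly slowed but continues.
4. Start exponential cells at OD600 0.1 and record growth at 30°C, with and without copper, on at least three independent occasions.
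5. Convert doubling times to rates using ln(2)/doubling time. Report each gain over the control, both raw and divided by fold overexpression from qRT-PCR.
6. Challenge partial loss-of-function alleles of hits and important negatives with a dose that hardly affects the wild type. This can work even in W303 and is his best route if he keeps that strain.
7. Retest hits in BY4741 with HAP1 restored. Lost protection indicates background dependence and does not disqualify a hit.
8. Measure damage, since a pathway neighbor such as Isu1 can help without being a target. Preload cells with iron-55, remove the label, incubate with or without copper, and count label in the immunoprecipitated protein, checking its recovery.
9. Confirm that overexpression restores a downstream essential function, such as Rli1-dependent ribosomal subunit export.

Support for the strain effect is thin and limited to ferredoxin with copper. Running his existing W303 transformants alongside will let him check it himself.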